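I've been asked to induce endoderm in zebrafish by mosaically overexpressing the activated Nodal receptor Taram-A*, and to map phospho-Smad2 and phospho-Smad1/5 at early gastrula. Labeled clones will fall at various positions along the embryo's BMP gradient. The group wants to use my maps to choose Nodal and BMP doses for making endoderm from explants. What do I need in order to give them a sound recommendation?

I can't assume that this receptor only adds signal. Its fly counterpart, activated Baboon, boosts phospho-Mad in Mad-overexpressing cells but flattens the wing pouch gradient. Excess receptor may be monopolizing a shared type II partner, or overactive dSmad2 may be damping BMP signaling. Should fish behave similarly, I could mistake a side effect of overexpression for part of the endoderm recipe.

So my priority is ventral clones, where phospho-Smad1/5 ought to be high. I'll divide their intensity by that of unlabeled neighbors at the same position and compare with tracer-only embryos stained alongside, with BMP receptor knockdown as my yardstick. A drop means the construct also inhibits BMP signaling.

Dark clones wouldn't tell me whether it can phosphorylate Smad1/5. For that I'll deplete Smad2 with and without the construct, then knock down BMP receptors in the combination and see whether any new signal stays. Claims about normal Nodal function will need mutants.

If ventral clones dim, I'll map them as BMP-inhibited and recommend varying BMP independently in the explants.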